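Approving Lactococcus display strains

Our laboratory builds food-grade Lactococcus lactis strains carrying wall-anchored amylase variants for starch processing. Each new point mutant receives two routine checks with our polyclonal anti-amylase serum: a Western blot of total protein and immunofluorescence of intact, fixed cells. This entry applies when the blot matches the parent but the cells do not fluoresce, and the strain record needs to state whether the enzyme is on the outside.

1. Enter "undetected by serum" provisionally. A substitution may conceal epitopes on active, surface-bound enzyme, while denaturation reveals them on blots. Support is narrow and comes from autotransporter work, so verify each case against its parent strain.
2. Digest intact, unfixed cells with proteinase K, because this tests exposure without those epitopes. Start at 20 µg/mL, 10^9 cells/mL and 37°C. Adjust until parental amylase disappears while a protease-sensitive cytoplasmic marker persists, showing that cells stayed sealed.
3. Halt digestion and blot with untreated controls. The serum is suitable because samples are now denatured.
4. Digest permeabilized cells too, since a resistant fold can mimic an internal location.
5. Tag both enzymes away from the mutation, recheck expression, and co-stain for tag and amylase. Include untagged and nonsecreted controls to reveal background and leakage.
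6. Approve display if intact-cell digestion or tag staining shows exposure, ideally both. Reject only expressed variants that are protected until permeabilized, tag-negative and unreleased. Hold discordant strains as unresolved, because either assay can mislead.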